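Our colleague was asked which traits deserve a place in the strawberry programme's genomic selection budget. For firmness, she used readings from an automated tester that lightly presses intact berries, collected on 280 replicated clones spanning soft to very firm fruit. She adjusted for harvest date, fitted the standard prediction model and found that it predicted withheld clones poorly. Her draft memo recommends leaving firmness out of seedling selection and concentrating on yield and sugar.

The memo risks discarding a selectable trait because of how it was measured. Non-destructive compression can predict poorly in the very plants where separate hand ratings of skin and flesh predict usefully. Mixing the two tissues with size and turgor is a plausible cause, though an unconfirmed one.

The budget decision should wait for another harvest. She should train a panel together on nine-point scales for skin strength, judged by rubbing, and flesh firmness, judged by gentle squeezing. Each ripe berry should pass through the tester and then receive both ratings on the day it is picked. For each rating, she should fit clone as fixed and harvest date and rater as random, then rerun prediction on the adjusted means, weighted by replication.

Since the ratings' advantage may vary with site and machine, the revised memo should show heritability and predictive ability for all three measurements, using the same 100 or so 80:20 splits. Unless the tester matches the ratings on both, the funding decision should rest on the skin and flesh results.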